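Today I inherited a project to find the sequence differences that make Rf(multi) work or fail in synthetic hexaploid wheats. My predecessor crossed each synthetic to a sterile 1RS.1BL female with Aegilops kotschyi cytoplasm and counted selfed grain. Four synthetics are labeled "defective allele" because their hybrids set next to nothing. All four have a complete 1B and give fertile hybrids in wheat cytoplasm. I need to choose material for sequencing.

The same single copy of Rf(multi) can give almost no seed in an F1 and ordinary seed set in the first backcross. These labels are therefore provisional, and I could waste months hunting for defects in sound alleles. Fertility in wheat cytoplasm does not help, because it cannot trace the failure to 1BS.

So crossing comes before sequencing. I will put 1RS.1BL maintainer pollen on each F1, which retains the kotschyi cytoplasm and leaves the synthetic as the sole source of intact 1BS. Markers should identify roughly half the progeny as 1B + 1RS.1BL. I will bag those and divide grains by spikelets, plant by plant, with the sterile female, wheat-cytoplasm controls and a one-copy restorer on the same bench.

My benchmark is that restorer, near 2 grains per spikelet, since one copy gives only about two thirds of full set. Any family reaching it loses its "defective" label. Families that remain sterile get additional backcrosses and a different tester. I expect recovery, but the evidence is slim and the cause unknown, so each synthetic needs its own test.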